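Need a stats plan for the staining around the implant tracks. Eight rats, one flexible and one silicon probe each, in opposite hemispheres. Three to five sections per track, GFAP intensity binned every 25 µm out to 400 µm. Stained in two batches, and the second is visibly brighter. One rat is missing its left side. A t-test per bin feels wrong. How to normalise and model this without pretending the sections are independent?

Use the rat as your unit of replication, with one paired comparison as the primary test.

1. Subtract background, then divide each section's profile by its own distant tissue intensity. Use 350 to 400 µm only if the curves have flattened there, and otherwise use matched uninjured tissue further out. Check the brighter batch for saturation, which needs reimaging.

2. Choose one summary before comparing probes, such as mean normalised intensity over 0 to 100 µm from the track edge. Average sections at comparable depths to get one value per track.

3. Run a paired t-test on the log values from the seven complete rats. Report the flexible to silicon ratio with its 95% confidence interval.

4. To include the eighth rat, fit the section summaries in R with lmerTest: log(y) ~ probe + batch + (1|rat) + (1|rat:probe), using Kenward-Roger degrees of freedom.

5. Plot the distance profiles with intervals calculated across rats. If scar shape matters, extend the model with a distance spline, its interaction with probe, and correlated errors between neighbouring bins, using nlme.

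Check batch allocation first. If each rat's two sides were stained together, batch largely cancels. If batch coincides with probe type, no model can separate them, so restain spare sections together.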